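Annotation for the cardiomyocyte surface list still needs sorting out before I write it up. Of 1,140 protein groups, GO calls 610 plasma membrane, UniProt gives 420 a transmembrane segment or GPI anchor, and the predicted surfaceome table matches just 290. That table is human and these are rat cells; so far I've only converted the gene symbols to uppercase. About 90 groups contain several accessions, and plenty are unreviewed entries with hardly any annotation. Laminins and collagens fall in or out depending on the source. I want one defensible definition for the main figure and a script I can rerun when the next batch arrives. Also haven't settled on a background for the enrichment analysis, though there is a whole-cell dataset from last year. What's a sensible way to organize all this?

I'd define the main set as protein groups whose human ortholog is in the predicted surfaceome, since that is citable and independent of patchy rat annotation. Uppercasing misses renamed and duplicated genes, so your 290 will probably rise.

Have the script do the following:

- Remove contaminants and decoys, then map every accession to a rat gene ID, which rescues many unreviewed entries.
- Map to human orthologs through RGD or Ensembl, flagging one-to-many matches.
- Keep one row per group. Classify it when its members agree, and otherwise mark it ambiguous.
- Assign the first matching tier: surfaceome, other transmembrane or GPI proteins with plasma membrane evidence, matrix or secreted, then other or unknown. GO alone admits cytoplasmic proteins, and transmembrane segments alone admit organelle proteins.
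- Export all evidence columns and tier counts, using saved, dated annotation files and a separate file for manual overrides.

Plot the first tier and show matrix separately, using the matrisome list for laminins and secreted collagens. In the supplement, check that adding the second tier preserves your conclusions.

For enrichment among changing proteins, use all surface proteins you quantified and tested as background. To show that the capture enriched surface proteins, use the union of your list and last year's whole-cell data, reannotated identically, provided the cultures were comparable. Otherwise, use cardiomyocyte-expressed genes.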